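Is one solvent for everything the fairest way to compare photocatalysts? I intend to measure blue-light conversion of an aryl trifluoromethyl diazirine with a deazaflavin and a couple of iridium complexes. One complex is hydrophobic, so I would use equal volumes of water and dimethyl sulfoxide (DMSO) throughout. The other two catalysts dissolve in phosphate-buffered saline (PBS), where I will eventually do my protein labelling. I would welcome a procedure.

Best answer: The fair solvent is the one you will use afterwards, which for you is PBS.

A shared solvent can treat catalysts unequally. In this diazirine reaction, one deazaflavin needs only about 5 minutes to finish in PBS, whereas a quarter of an hour in 50% DMSO leaves it a little short. A hydrophobic iridium catalyst suffers no such penalty and does its best in that mixture. The effect isn't established across deazaflavins, but if yours has it, your design would favour a competitor for reasons irrelevant to your application.

Start by making DMSO stocks of the diazirine at 10 mM and each catalyst at 1 mM. Pipette 10 µL of diazirine and 10 µL of one catalyst into 1 mL of PBS at pH 7.4. This leaves about 2% DMSO, a level at which the affected deazaflavin still converts everything.

Seal each vial and bubble argon through it for 10 minutes. Irradiate separate vials with a 30 W, 450 nm LED for 1, 2, 5 and 15 minutes, keeping an identical one dark. Then record ¹⁹F NMR spectra with an internal standard. Normalise each diazirine signal to the standard, divide by the dark value, and subtract from one to get conversion.

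Compare the deazaflavin with your water-soluble iridium complex at times before both have finished. Run the hydrophobic complex in DMSO/water if you are curious, though that tells you nothing firm about its rank in buffer. Had your real reaction called for 50% DMSO, you would rank all three there, penalty included.

Conversion also differs from labelling. Water-soluble iridium tags albumin more strongly than that deazaflavin even when both consume all the probe. Shortlist in PBS, then let labelling of your own protein choose the winner.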